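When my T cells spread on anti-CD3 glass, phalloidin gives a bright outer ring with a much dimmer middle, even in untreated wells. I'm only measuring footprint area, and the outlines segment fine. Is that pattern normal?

Yes, that's the normal pattern for T cells spreading on anti-CD3. Branched actin polymerizes in the outer lamellipodium and thins out toward the center, so the ring is a sign of a well-formed synapse.

Since your outlines segment well, carry on. Just make sure the masks have their holes filled, so that the dim middle counts toward the footprint area.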